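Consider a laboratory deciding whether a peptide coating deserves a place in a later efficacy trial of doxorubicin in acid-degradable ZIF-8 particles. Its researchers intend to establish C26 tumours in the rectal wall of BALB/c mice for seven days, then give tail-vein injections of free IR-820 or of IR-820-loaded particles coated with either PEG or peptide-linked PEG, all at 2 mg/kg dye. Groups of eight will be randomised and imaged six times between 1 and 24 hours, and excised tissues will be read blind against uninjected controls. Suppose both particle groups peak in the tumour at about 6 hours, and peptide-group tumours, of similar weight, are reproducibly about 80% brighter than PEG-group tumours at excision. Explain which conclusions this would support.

The result supports the conclusion that the peptide increases delivery of particle cargo to these tumours compared with PEG alone, by roughly 1.8-fold in fluorescence at the time of excision. The coating deserves its place in the doxorubicin efficacy trial.

The comparison is a fair one. Both particle groups receive the same dye dose in the same core by the same route, and the animals are randomised. Reading excised tissue blind avoids both observer bias and the variable depth of a rectal tumour in a live mouse. Uninjected controls account for autofluorescence, similar tumour weights rule out a simple size effect, and the free-dye group shows what unencapsulated dye does. The shared peak at about 6 hours suggests that the peptide changes how much arrives without greatly changing the timing.

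One might ask whether IR-820 can stand in for doxorubicin, since cargo can affect the stability of ZIF-8 and how fast it empties. However, the decision is between two coatings, and a change of cargo applies to both. To reverse the ranking, doxorubicin would have to disadvantage the peptide-coated particles selectively, and by enough to erase an 80% lead. Release depends mainly on the cargo and on acid breakdown of the core, whereas the peptide sits at the outer end of the PEG. Nothing here suggests such a selective effect. The cargo may alter the absolute amount delivered and the exact ratio, but it is unlikely to change which coating delivers more.

The laboratory should therefore take the peptide-PEG particles forward, with PEG-only particles at the same doxorubicin dose as the comparator, and let that trial establish how much the extra delivery improves tumour control.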